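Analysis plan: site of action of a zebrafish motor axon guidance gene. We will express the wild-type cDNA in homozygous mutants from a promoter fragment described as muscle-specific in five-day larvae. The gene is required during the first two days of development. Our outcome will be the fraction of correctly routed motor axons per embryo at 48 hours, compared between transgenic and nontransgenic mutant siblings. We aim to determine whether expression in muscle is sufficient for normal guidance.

Interpretation will depend first on where the driver is active while axons navigate. Its description at five days does not cover that period, and transient expression in neurons could supply a rescue that we would wrongly credit to muscle.

We will image whole embryos carrying a reporter for the identical fragment, at the rescue construct's copy number, at intervals from gastrulation through 48 hours. Every expressing tissue will be recorded before axon scores are unblinded. If any extra expression stems from multiple transgene copies, a single-copy line might reduce it, so such a line will be eligible after passing the same imaging series.

Rescue will be estimated as the difference in mean fraction of correctly routed axons between transgenic and nontransgenic mutants, with the embryo as the unit of analysis.

Where reporter signal is confined to muscle throughout, we will take rescue as evidence that muscle expression is sufficient. Otherwise, we will report it as consistent with action in muscle and repeat the rescue with a cleaner, verified driver, turning to transplantation mosaics if none is suitable.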